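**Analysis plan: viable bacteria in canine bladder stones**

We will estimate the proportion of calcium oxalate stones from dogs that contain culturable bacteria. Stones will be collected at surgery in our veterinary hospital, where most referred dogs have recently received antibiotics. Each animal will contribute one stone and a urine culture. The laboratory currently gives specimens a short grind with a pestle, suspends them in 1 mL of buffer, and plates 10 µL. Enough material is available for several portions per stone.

**Primary measurement.** Positivity will be determined after one brief bead-beating cycle. One colony represents 100 CFU/mL, and treated stones may yield little more than that. Bacteria left inside coarse pieces never reach the agar, so a short grind could classify colonized stones as negative. We expect improved release to outweigh cell damage.

**Allocation.** Two portions of matched, recorded mass will be randomized to beating or the current grind. Each will receive 1 mL of sterile 30% glycerol in phosphate-buffered saline. Blanks will accompany both procedures.

**Processing.** We will use reinforced tubes and metal beads, starting at 15 seconds and about 8,000 rpm. Spare material will establish the shortest run that produces a slurry, and that setting will then be fixed.

**Culture.** We will plate 10 µL each on blood and MacConkey agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours. All growth will be identified, however sparse. Colonies multiplied by 100 will give CFU/mL.

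**Statistics.** Prevalence will be the number of positive beaten portions divided by n stones. With b positive only after beating and c only after grinding, the gain will be (b − c)/n. We will use the exact McNemar test, whose two-sided P value is 2 × 0.5^b when c is zero. Overall agreement will not be accepted as equivalence, because shared negatives and heavily colonized stones can conceal one-sided misses.

**Verification.** For every disagreement, we will examine the count, which portion was heavier, the blanks, and the dog's urine isolate. A matching species will support true recovery, whereas an unmatched environmental organism will suggest contamination.

**Limits.** Support for beating is limited and comes from human stones, so our pairs will test whether it carries over. Longer grinding might narrow any gap. Anaerobes and some fastidious bacteria will go undetected, and we will not infer postoperative risk.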